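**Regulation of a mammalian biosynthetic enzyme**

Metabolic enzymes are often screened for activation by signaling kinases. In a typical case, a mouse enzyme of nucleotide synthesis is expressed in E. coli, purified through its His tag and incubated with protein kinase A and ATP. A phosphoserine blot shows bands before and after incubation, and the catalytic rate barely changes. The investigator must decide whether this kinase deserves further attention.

The comparison may lack an unphosphorylated baseline. Bacterial kinases can apparently modify a recombinant enzyme enough to activate it, even when it has no kinase domain. Evidence for this is limited, so check directly. Reserve some untreated enzyme, and incubate the rest with or without lambda phosphatase. Verify loss of the phospho-signal, repurify, and give part of the dephosphorylated material kinase and ATP. Measure tag-normalized phospho-signal and specific activity in all four samples. A fall in both, followed by recovery, supports activation by phosphorylation. Recovery is essential, since handling damage also lowers activity.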